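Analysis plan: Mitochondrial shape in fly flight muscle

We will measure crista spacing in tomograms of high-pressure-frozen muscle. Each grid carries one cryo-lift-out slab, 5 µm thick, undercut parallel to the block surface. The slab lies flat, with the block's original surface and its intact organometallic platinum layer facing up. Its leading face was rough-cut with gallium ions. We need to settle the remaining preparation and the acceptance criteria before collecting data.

We will follow the ordinary sequence of polishing the leading face, coating it, and thinning.

That sequence falls short when a section has a freshly cut, bare top. The polishing beam probably transfers irregularities from that surface into the face, leaving grooves that disrupt the coating and produce thickness streaks called curtains. Such sections need a platinum cap before polishing, even at low current. Our slabs retain their coated original surface on top, so the beam already enters through platinum and no additional cap is planned.

With the grid perpendicular to the beam, we will polish at 30 kV and 1 nA. We will then coat the face for about 60 seconds at a 10° milling angle and thin at decreasing currents, finishing at 150–200 nm with 50 pA.

Evidence on surface protection is qualitative and differs among laboratories, so we will examine the first lamella by cryo-TEM before preparing the rest. Crista spacing will be measured in vitreous, evenly thinned regions behind an unbroken platinum band.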